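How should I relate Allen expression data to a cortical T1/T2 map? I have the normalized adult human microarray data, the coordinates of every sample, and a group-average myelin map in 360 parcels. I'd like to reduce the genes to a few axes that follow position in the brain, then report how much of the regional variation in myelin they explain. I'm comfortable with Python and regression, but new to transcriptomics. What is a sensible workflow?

Most people begin by throwing out everything that isn't cortex, reasoning that such different tissue would dominate the model. For your target, that costs explanatory power. The gene weights depend on the samples used to estimate them, so the filter changes the gradients even at the cortical locations you kept. In the adult Allen atlas, gradients fitted across the whole brain explain cortical T1/T2 better than gradients fitted within cortex. They also do better for aerobic glycolysis and for the first principal component of expression.

Here is the order to follow.

1. Build X as samples by genes, with cortex, subcortex, brainstem and cerebellum all present. This is the step that makes the difference, so check that your preprocessing hasn't already dropped samples outside your cortical parcels.
2. Build Y as the same samples by their three spatial coordinates. Myelin doesn't go in Y.
3. Fit partial least squares with three components. In scikit-learn, that is `pls = PLSRegression(n_components=3).fit(X, Y)`.
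4. Get the expression scores with `scores = pls.transform(X)`.
5. Select the cortical rows of `scores`, without refitting anything.
6. Interpolate each of the three columns onto the cortical surface.
7. Average them within the same 360 parcels as your T1/T2 values.
8. Run one multiple regression of parcel T1/T2 on all three gradients, and report its R².

Take some care over the interpretation. It is possible that contrasts between structures help the model find brain-wide developmental axes that pass through cortex. It is also possible that the larger sample and stronger differences in tissue composition stabilize the weights and favor myelin genes. A higher R² therefore isn't proof that you have found a developmental axis.

You don't need to settle that to choose a workflow. Keep every structure through step 4, and apply your cortical mask at step 5.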